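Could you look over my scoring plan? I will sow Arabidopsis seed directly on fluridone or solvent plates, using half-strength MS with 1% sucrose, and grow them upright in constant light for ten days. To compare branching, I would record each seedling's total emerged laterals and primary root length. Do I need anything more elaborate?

Your measurements suit this design. Whole-root scoring can mislead when seedlings are transferred to fluridone, because root formed beforehand can gain laterals while later growth bears fewer. Yours will germinate on the inhibitor, so they have no pretreatment root to separate out. Count all emerged laterals, measure the primary root, and compare both with the solvent controls. If you also calculate density, show the counts and lengths beside it so that readers can see which changed. Proceed with whole-root scoring as planned.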